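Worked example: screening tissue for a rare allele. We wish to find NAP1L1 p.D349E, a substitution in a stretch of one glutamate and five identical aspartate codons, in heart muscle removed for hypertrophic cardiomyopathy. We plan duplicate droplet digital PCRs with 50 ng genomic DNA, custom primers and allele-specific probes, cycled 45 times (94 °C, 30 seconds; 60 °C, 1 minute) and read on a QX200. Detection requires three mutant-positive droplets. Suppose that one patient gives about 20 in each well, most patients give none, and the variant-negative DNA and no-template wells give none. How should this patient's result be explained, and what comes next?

Fifty nanograms contains roughly 15,000 haploid genomes. Allowing for partial droplet recovery and shared occupancy, 20 positive droplets suggests an allele fraction of roughly 0.1–0.3%. This is well above the detection threshold and far below an inherited heterozygous variant.

If the call proved wrong, one suspect would be the repeat, where polymerase slippage or out-of-register probe binding might imitate the mutant. However, slippage adds or removes whole aspartate codons, whereas aspartate to glutamate needs a base substitution. Moreover, the variant-negative DNA and the other patients carry the same repeat through the same 45 cycles. An intrinsic artefact would have to produce 20 droplets twice in one sample and none in most others, which is implausible.

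The step that the controls cannot see is the handling of this patient's tissue and extract. A few dozen molecules of mutant amplicon or synthetic standard per aliquot would reproduce in both wells while leaving the controls blank. That is possible if such material shares the extraction area, but the many clean patient samples argue against general carryover. Sample-specific DNA damage is less likely still, because this substitution requires a transversion at the codon's third position, rather than the C-to-T change typical of deamination.

The likeliest explanation is therefore a real, low-level somatic variant, present in roughly 0.2–0.6% of the sampled nuclei if heterozygous. The next steps are to check that the droplets form a proper mutant cluster, repeat the assay on a fresh extraction from another piece of tissue, and confirm the base change by error-corrected deep sequencing with locus-specific primers. Matched blood and sorted cardiomyocyte nuclei would show which cells carry it. Detection alone would not show that it caused the hypertrophy.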